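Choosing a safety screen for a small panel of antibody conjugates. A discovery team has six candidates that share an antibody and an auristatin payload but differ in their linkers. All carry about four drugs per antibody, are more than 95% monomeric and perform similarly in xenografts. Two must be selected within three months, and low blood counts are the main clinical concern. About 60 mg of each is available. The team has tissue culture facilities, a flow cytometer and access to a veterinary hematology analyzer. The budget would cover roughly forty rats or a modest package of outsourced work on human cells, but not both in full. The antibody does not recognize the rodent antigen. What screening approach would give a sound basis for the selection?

I would spend most of the budget on rats, after a cheap bench screen. Auristatin marrow toxicity is largely target independent, so a nonbinding species is informative, and with repeated dosing it captures linker cleavage and clearance together.

First, incubate all six in rat and human plasma at 37°C for seven days, and separately with human neutrophil elastase. Measure released payload, including payload-bearing linker fragments, by LC-MS/MS, or approximately by killing of antigen-negative cells. Avoid mouse plasma, whose carboxylesterase can distort the ranking. Advance the best four.

Use about six rats to find a tolerated dose that clearly lowers counts with a vedotin-type benchmark, starting near 10 mg/kg intravenously for MMAE. Then compare the four candidates, benchmark and vehicle in five rats each. For MMAE, dose on days 1, 8, 15 and 22, since early toxicity seems mainly to track hydrophobicity, while injury from protease cleavage may take several doses to show. At 10 mg/kg, 200 g females need about 50 mg per candidate, including overage, so higher doses mean smaller groups.

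Count neutrophils, reticulocytes and platelets before each dose and on days 5 and 29, then examine the marrow. Save plasma for conjugate exposure, since rapid clearance can masquerade as safety. Choose the two with the mildest early and late suppression at comparable exposure, breaking ties on human plasma stability. This should take ten to twelve weeks.

Outsourced human CD34-derived neutrophil and megakaryocyte assays are the better purchase if your antigen occurs on blood progenitors or stability differs sharply between rat and human plasma.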